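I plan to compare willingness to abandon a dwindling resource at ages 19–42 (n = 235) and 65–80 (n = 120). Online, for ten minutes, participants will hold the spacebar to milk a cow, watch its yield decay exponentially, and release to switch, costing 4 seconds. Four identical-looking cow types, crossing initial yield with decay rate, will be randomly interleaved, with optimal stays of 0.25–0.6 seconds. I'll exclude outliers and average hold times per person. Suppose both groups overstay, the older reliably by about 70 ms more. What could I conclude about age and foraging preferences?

A recorded hold includes both the time taken to decide to leave and the time taken to lift the finger. Could that second part produce my result? If optimal stays lasted many seconds, it would be a small share of each hold. Mine last 250–600 ms, and a simple visual reaction takes roughly 250 ms. Because the cows look identical and are randomly interleaved, participants cannot plan the right stay in advance. They must see the yield, judge its decay and then release, by which time the optimum will often have passed. Even someone trying to forage perfectly could overstay.

The delay would cancel in the age comparison if both groups shared it equally, but they are unlikely to. Older adults are typically slower by some tens of milliseconds on simple reactions, and by more when a discrimination is needed. That matches both the direction and the size of my 70 ms effect. With a 4-second switching cost, such a small delay also loses very little reward, so there is little pressure to compensate.

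Excluding outliers and averaging will not remove a delay present on every trial, and my large sample will only estimate it more precisely. Comparing cow types could help, since a fixed lag adds equally to each, but slower judgement of the decay could vary by type too.

Before running this, I should slow the decay so that optimal stays last several seconds or more, and measure each person's release latency to an explicit stop signal on the same device. A preference for staying should then produce a gap well beyond that latency difference.

As designed, I could conclude only that older adults release the key about 70 ms later. I could not conclude that they are less willing to abandon a resource, because ordinary slowing could explain the whole difference.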